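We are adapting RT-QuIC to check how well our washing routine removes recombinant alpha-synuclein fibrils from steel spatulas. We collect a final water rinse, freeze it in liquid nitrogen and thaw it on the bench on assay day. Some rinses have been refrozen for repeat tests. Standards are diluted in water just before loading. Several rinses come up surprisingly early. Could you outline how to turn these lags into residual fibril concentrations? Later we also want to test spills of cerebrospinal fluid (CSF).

Lag time reflects how actively fibrils seed, and the same mass can become more active when frozen and thawed in water. One cycle can bring the rise markedly forward, five bring it further, and dilute material is affected most. Your rinses are dilute and frozen while your standards are fresh, so direct interpolation could exaggerate the residue.

1. Collect new rinses and assay them unfrozen, against fresh water dilutions from a single-use aliquot of concentrate. This change matters most.
2. Write down how many cycles each archived rinse has had. Repeat tests of one tube may not be equivalent.
3. Find out how your own fibrils respond. The effect rests on one laboratory's work and may differ for your preparation or after detergent exposure. Give complete dilution series zero, one and five cycles, both in water and in rinse from clean spatulas.
4. Plate these together with replicate wells and unseeded controls, in three independent experiments. The controls should remain at baseline.
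5. With labels hidden, record each lag as the final reading before the signal lifts. Fit lag = a − b × log10(concentration) to the straight portion of each series, and compare slopes.
6. At each concentration, calculate Δt as frozen lag minus fresh lag. Using the fresh slope, apparent/true concentration = 10^(−Δt/b). A rinse brought forward by b hours reads ten times too high.
7. Estimate archived rinses only from a series with matching history, and label them provisional. One correction factor cannot serve both weak and strong rinses. Nor can the seeds' own thioflavin T signal guide you, since it can drop while potency climbs.
8. Calibrate the spill work separately in seed-negative CSF. Freezing has no obvious effect on recombinant seeds in that fluid, but the fluid speeds some laboratories' assays and inhibits others. Put an identical spike into several donors' CSF beside water, allow longer runs, and regard quantities across donors as rough.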